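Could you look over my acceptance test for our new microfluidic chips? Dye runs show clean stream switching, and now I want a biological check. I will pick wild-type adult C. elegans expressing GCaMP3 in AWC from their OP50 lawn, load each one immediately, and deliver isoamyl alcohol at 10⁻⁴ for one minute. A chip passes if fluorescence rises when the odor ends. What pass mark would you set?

Change the worm preparation before setting a mark, or you could reject perfectly good chips. Recent feeding can effectively switch off AWC's response to odor removal, so expect your animals to average near zero however well the chip works.

Hold the worms on food-free plates first. The necessary wait is unknown, so use a trusted chip to try 0, 15, 30, 60 and 120 minutes, with at least ten separate animals at each. Count from leaving the lawn to stimulation, including loading. Labs differ on this feeding effect, and the zero-minute group will tell you whether it holds in yours.

Calculate ΔF/F₀ = (F − F₀)/F₀, taking F₀ from a fixed baseline window. Run buffer-only switches too, because noise alone produces positive peaks and long starvation can add spontaneous activity. Adopt the shortest wait that gives reliable rises above those controls.

Then set your pass mark from that group, and test every new chip at the same interval. If one gives flat traces, run equally starved worms in the trusted chip that day before discarding it.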